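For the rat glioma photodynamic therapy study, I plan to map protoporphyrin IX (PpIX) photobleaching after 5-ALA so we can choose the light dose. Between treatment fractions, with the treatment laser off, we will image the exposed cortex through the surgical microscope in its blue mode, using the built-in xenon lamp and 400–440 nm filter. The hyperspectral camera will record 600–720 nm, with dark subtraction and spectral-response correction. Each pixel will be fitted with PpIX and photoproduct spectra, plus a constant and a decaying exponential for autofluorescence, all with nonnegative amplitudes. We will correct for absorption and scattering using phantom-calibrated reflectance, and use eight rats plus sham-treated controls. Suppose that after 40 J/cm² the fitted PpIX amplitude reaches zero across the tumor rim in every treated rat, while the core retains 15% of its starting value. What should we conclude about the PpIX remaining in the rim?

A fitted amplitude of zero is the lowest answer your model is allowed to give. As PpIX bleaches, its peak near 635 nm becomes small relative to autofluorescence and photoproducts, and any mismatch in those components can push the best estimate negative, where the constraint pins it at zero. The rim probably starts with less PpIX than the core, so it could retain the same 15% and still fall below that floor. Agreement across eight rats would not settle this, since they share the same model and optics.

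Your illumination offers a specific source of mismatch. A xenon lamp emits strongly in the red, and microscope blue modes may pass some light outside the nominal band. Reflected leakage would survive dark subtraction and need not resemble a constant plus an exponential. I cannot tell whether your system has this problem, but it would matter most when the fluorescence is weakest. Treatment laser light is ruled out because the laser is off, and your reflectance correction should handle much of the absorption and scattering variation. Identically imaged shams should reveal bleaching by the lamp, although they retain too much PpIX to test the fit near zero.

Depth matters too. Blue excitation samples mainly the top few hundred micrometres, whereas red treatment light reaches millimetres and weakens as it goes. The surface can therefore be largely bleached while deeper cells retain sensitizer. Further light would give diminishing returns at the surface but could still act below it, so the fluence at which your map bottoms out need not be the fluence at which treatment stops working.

Even for the surface, though, can your background follow the light that may be there? A constant plus a decaying exponential with nonnegative amplitudes can only stay flat or fall. If reflected lamp light makes the real background rise toward 720 nm, the fit will tend to sit too high at shorter wavelengths, where the main PpIX peak lies. It can reduce that error by cutting PpIX, so a weak but measurable rim signal could be driven to zero while the brighter core survives.

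I would conclude nothing about rim depletion yet, and would not choose 40 J/cm² from these zeros. Refit the same spectra with PpIX, photoproducts and a straight background whose slope can take either sign. Check that this leaves no systematic residuals in a PpIX-free phantom imaged through the same microscope. Then judge each pixel by the confidence interval on its PpIX amplitude. Where that excludes zero, report the remaining fraction. Elsewhere, report an upper bound relative to the rim's own starting value, applying only to superficial tissue.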